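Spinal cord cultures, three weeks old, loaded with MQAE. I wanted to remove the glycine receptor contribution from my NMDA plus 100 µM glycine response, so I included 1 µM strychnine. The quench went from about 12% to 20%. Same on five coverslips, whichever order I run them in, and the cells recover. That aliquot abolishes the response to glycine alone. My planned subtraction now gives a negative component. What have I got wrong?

Probably only the assumption that the components add. Glycine receptors admit chloride, but also restrain depolarisation and firing. With strychnine, NMDA depolarises cells further and recruits GABA release, driving more chloride through other routes. Your subtraction therefore measures the net effect of removing inhibition. To check, run your pair in current clamp, where strychnine should enlarge the depolarisation.

Replace glycine with 100 µM D-serine, which supplies the NMDA co-agonist without appreciably activating glycine receptors. Run it with and without strychnine in 1 µM TTX and 10 µM gabazine, where I'd expect the responses to match. Repeating your original pair in those blockers will show whether the increase needed the network.

Extra swelling can also dilute MQAE and exaggerate the quench, so check calcein-loaded sister coverslips. If you need the glycine receptor component itself, measure strychnine-sensitive current under voltage clamp.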